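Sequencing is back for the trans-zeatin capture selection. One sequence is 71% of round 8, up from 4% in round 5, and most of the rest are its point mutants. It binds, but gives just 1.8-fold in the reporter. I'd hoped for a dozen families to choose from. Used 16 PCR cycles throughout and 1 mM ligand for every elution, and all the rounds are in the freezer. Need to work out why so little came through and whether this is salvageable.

This is probably salvageable from rounds 4 to 6, since the winner was only 4% at round 5. Most likely I selected for too long under unchanging conditions. Elution at 1 mM barely distinguishes tight binders from weak ones, and nothing selected for regulation in cells. Sixteen cycles may also have overamplified the later pools, favouring easy templates. Less likely, an early bottleneck left few families to find.

I'll sequence rounds 3 to 6 and cluster them with the winner's family removed. Several rising families would mean a late takeover, while none would suggest a bottleneck or very few binders. Racing the winner against the round 5 pool through transcription, reverse transcription and PCR alone will reveal any amplification advantage.

If the diversity is there, I'll clone rounds 5 and 6 into the reporter, sort for expression without zeatin and then for switching, and test a few hundred clones. In parallel, I'll branch from round 4 for three rounds at 100, 30 and 10 µM, with an adenine counterelution and PCR stopped before plateau, using only part of each archived pool. A complementary blocking oligo can suppress the winner if it returns.

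If nothing else emerges, I'll screen a doped library of the winner in cells, varying its closing stem too, before restarting with a fresh library. Capture also loses aptamers that fold away their docking sequence, so on a restart I'd consider a parallel selection on immobilised zeatin, screening its late pools for rare strong switches.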